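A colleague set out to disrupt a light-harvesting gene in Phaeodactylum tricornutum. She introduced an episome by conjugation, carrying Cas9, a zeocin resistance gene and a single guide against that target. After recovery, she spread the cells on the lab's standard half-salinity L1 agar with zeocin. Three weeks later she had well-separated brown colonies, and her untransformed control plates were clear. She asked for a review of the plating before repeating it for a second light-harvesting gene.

Her plating is sound, and she should repeat it as it stands.

There is one kind of Phaeodactylum editing in which agar containing only the selective drug loses many of the desired cells. It arises when the APT gene is disrupted and the knockouts are selected on 10 µM 2-fluoroadenine. Those plates should also contain 5 µg/ml adenine, which raises recovery considerably while still keeping unedited cells from growing.

Here, however, the only guide targets a light-harvesting gene, and the selective agent is zeocin. Her transformants retain APT and never meet 2-fluoroadenine. There is no reason to expect adenine to help them, and at that dose it harms cells with working APT, so adding it could cost her transformants.

She should pour the same zeocin plates for the second gene and include the untransformed control again. Meanwhile, she can restreak the present colonies and genotype both alleles of the target in the resulting subclones, since zeocin resistance shows only that the episome arrived.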